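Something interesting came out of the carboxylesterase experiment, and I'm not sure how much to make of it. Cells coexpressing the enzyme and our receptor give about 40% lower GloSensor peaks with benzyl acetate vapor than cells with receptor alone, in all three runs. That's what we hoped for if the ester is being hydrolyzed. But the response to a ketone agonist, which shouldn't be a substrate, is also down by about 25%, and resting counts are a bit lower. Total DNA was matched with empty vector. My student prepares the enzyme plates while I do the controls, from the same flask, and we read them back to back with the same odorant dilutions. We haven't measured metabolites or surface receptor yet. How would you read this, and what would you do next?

I'd read this as a general drop in signal, possibly with hydrolysis on top. If the ketone's reduction applies equally to the ester, you have 0.60 divided by 0.75, leaving about 20% extra loss. Calculate that ratio for each run. Even a consistent difference could arise if the ketone is nearer saturation and so less sensitive to losing receptor.

The likeliest cause is that enzyme expression reduces sensor or receptor levels, which fits the lower resting counts. Empty vector matches DNA but not the burden of making another protein. Next is handling, because enzyme condition is tied to both person and plate, so differences in cell number, loading time or medium volume could repeat in every run. Check how much liquid each of you leaves in the wells, since a thinner layer can lower vapor responses to both odorants, possibly through cell stress or less reporter substrate. A fixed reading order could contribute too.

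Next time, have each of you prepare both conditions, interleaved on one plate so they share the vapor, with the same measured volume in every well (start at 50 µL for 96-well plates). Add a catalytically inactive enzyme control, or an unrelated ER-targeted protein while you make it. Run four or five doses of each odorant on separate plates, with parallel wells receiving 1 µM forskolin, and examine both raw counts and fold over baseline. If the gap disappears, it was handling or plate variation. A lower forskolin response points to sensor or cell number, while normal forskolin with a weak ketone response makes surface receptor staining worthwhile. For either expression problem, titrate enzyme DNA down until the ketone response recovers.

The quickest test of catalysis fits on those same plates. Pretreat both conditions with the esterase inhibitor BNPP, starting at 100 µM for 30 minutes. Selective recovery of the ester response in enzyme cells would be good evidence. Also test benzyl alcohol and acetate, since an active product could mask hydrolysis.

If rescue is ambiguous, measure benzyl alcohol formation by GC-MS in buffer from enzyme and control cells, which you'll want for publication anyway. For now, you can say that both responses are lower on the enzyme plates, with a larger drop for the ester.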